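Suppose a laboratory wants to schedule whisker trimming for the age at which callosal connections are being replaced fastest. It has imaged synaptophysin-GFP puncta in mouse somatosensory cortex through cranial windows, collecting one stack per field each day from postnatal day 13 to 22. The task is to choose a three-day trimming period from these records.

The natural first attempt is to pair puncta between consecutive days and choose the period with the most appearances and disappearances. However, developing puncta move, split and merge within minutes, and one that relocates is scored as both eliminated and formed. Because travel declines with age, the earliest period could win through mobility alone. Large puncta also move, so size filtering cannot rescue the ranking.

Use the daily records for net change instead. Count puncta in the same volume with fixed settings, omitting sessions with bone regrowth or shifted punctum brightness. Calculate D = count/volume and percentage change as 100 × (D₂ − D₁)/D₁. Plot each field before summarizing by animal. Trimming can then target a phase of net gain or loss, although these records cannot establish when replacement peaks, since balanced replacement leaves density flat.

To follow individual puncta, collect stacks every 30 seconds for up to 30 minutes at each candidate age. The error in daily turnover has not been measured, but such movies show how readily puncta leave a matching radius.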